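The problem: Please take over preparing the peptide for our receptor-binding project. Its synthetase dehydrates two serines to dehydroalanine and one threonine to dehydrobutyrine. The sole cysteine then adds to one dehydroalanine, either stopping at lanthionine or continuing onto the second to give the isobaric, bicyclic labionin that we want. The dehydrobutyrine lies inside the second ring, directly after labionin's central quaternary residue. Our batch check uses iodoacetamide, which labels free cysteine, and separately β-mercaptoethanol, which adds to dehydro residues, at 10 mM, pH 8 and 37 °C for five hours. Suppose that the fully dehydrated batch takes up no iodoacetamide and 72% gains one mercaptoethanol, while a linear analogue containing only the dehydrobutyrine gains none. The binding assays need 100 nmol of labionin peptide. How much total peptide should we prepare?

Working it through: The tempting calculation treats the reactive 72% as lanthionine, which retains a dehydroalanine, and the other 28% as labionin. That calls for about 360 nmol, provided the reaction is both complete and selective.

Uncyclized peptide is an unlikely complication, since iodoacetamide finds no free cysteine. Reagent exhaustion is also unlikely, because 10 mM should greatly exceed the peptide. Speed is less certain. With a pKa near 9.6, only a few percent of mercaptoethanol is thiolate at pH 8. A single species reacting with a half-life of 2.7 hours would reach 72% in five hours, so the remainder need not be a different isomer.

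Which residue is reacting, then? The linear analogue suggests that dehydrobutyrine is inert, but it lacks the ring. A quaternary neighbour could shield the residue further. Alternatively, ring constraint could twist its nitrogen out of conjugation, removing the electron donation that normally makes it a poor acceptor. The control cannot tell us which effect wins.

From the usual labionin connectivity, I would place the residue after the central one within the thioether ring, which both isomers possess. If that ring activates dehydrobutyrine, lanthionine should gain two mercaptoethanols and labionin one. You describe only single addition, so the batch could be nearly all labionin, reacting incompletely. If dehydrobutyrine stays inert, it could be 28% labionin, or almost entirely slow-reacting lanthionine. The same result therefore allows a requirement near 100 nmol, near 360 nmol, or far higher.

These readings differ in where the adduct sits and whether the reaction stops. I would use tandem mass spectrometry on the existing adduct to see whether it lies on the dehydroalanine outside the thioether ring, and follow a small aliquot's reaction for 24 hours. Dehydroalanine labelling that plateaus at 72% would justify 360 nmol before purification losses. Single addition at dehydrobutyrine approaching completion would justify little more than 100 nmol.

I am unsure which outcome you will get, but confident that the present check does not establish 28% labionin. I will set the preparation scale after that day's work.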